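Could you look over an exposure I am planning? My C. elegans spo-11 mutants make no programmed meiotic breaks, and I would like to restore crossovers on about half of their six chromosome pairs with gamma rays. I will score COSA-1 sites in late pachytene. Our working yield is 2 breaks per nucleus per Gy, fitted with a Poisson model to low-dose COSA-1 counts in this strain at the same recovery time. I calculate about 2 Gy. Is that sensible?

COSA-1 counts arise when breaks scattered among chromosome pairs are selected to become crossovers. A pair receiving at least one suitable break generally acquires one marked site. With six pairs and your yield, the expected count at dose D is 6 × [1 − exp(−2D/6)]. Three sites require about 2.1 Gy, so your estimate is sound.

Trouble comes when that yield is used to predict RAD-51 staining. An hour after exposure, wild-type mid-pachytene nuclei gain only around 0.7 RAD-51 foci per Gy, a third of the prediction. Such experiments need doses based on direct counts, roughly 12 foci at 10 Gy and 25 at 30 Gy, with the further caution that 60 Gy or more shifts focus positions.

Your yield was fitted to the very marker you will score, so use it unchanged. Irradiate at about 2 Gy, keep your established recovery time, and include untreated mutants. Evidence on radiation yields is mixed between laboratories, so check that your first batch averages near three sites before collecting the rest.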